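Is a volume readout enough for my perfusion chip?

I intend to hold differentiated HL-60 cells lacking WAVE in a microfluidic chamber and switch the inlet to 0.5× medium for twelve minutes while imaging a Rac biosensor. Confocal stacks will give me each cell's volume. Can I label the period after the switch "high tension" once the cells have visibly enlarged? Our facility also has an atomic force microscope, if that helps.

No, so book the AFM. These cells swell about twofold at that dilution without a detectable sustained increase in tether force, the standard measure of apparent tension. Their low starting tension doesn't change this, and a chip simply delivers the same osmotic step.

Not every lab gets the same outcome, which is why you should look for yourself. Reproduce the chip's coating, supplements and switching time in an open dish. Touch a cell with an adhesive cantilever, retract to draw a tether, and record the holding force and cell volume. Switch media and repeat on that cell across the twelve minutes. Include isotonic-to-isotonic switches and a treatment known to shift force. Paired pulls are practical, although whether they beat other approaches is untested.

A clear increase over the isotonic switch supports using those conditions, provided you control for other osmotic effects. When the positive control responds and your confidence interval rules out a meaningful increase, try weaker medium and measure again in undamaged cells. Anything else calls for better measurements. For now, label that period "0.5× medium".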